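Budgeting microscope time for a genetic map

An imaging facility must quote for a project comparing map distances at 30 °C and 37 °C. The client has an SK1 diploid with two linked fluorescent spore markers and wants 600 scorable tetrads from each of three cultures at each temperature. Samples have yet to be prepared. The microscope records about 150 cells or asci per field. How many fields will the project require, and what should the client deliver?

Begin with how a scorable tetrad arises. A cell forms an ascus with probability s. That ascus has four spores with probability q, and the tetrad shows 2:2 segregation of both markers with probability g. This last filter matters because lost fluorescence can imitate recombination.

Screening N cells, counting each ascus as one, therefore yields about N × s × q × g usable tetrads. For each sample:

N = 600 / (s × q × g), and fields = N / 150 = 4 / (s × q × g).

The cost is inversely proportional to s, which strain and temperature alone do not fix. Near SK1's upper limit, expect a small minority of cells to sporulate in shaken acetate and a large majority on acetate agar. Other terms being equal, flasks could raise the imaging cost roughly tenfold and make the project seem impractical. Cooling the cultures or pulsing the heat would produce a map for a different treatment. The client should therefore use plates, and use them at both temperatures to keep the comparison fair.

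1. Grow three independent colonies overnight, each in 5 mL YPD at 30 °C.
2. Spin gently for two minutes and take up each pellet in 450 µL sterile water.
3. Spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Hold at the assigned temperature for ten days. An earlier harvest would need a time course first.
5. Scrape a quarter lawn into 1 mL water, without digestion, and score within three days.
6. Count at least 200 cells twice. Calculate s as asci / (asci + unsporulated cells) and q as four-spored asci / all asci. Estimate g from preliminary fluorescence images.
7. Calculate the fields for each of the six samples and add them, allowing a margin for sampling error.

Measure q at each temperature, because heat can increase one-spored and two-spored asci. Support for the plate advantage comes from few strains and its cause is unknown, so pilot the client's diploid both ways and base the quote on the measured s × q.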